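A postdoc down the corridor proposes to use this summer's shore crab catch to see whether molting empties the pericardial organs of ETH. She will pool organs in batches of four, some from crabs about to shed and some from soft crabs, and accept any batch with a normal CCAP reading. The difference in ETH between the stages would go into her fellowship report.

Normal CCAP is not enough to pass a batch. CCAP runs throughout the organ, but ETH sits chiefly by the branchiocardiac veins, and partial organs can yield drastically less, probably through losing that tissue. She should cut those regions from a few intact intermolt organs and compare both peptides with the uncut partners, to learn whether CCAP registers the loss. Before pooling, she should examine each organ and drop incomplete ones. Unless both stages are confirmed whole, her report should state the quantities recovered and leave out any claim of emptying.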